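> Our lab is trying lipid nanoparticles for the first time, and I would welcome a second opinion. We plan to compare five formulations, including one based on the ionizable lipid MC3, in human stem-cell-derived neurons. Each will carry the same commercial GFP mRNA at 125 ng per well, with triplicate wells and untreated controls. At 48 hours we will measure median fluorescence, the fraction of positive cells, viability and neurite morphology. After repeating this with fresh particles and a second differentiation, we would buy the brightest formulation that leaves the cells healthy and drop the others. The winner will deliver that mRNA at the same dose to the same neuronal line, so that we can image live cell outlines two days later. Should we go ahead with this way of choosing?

The useful test is whether a formulation could win your comparison for a reason that would not carry over to your imaging.

Your five formulations may differ in encapsulation, particle size and the amount of lipid accompanying 125 ng of mRNA. Those differences would complicate a claim about which ionizable lipid is intrinsically best. You are buying the whole formulation, however, so they belong to what you are choosing, and any resulting toxicity should show in viability or neurite morphology.

It is also known that uptake of MC3 particles depends substantially on ApoE, so the culture medium could affect the order. That would matter if you were predicting delivery in an animal or another cell system. Here the winner goes back into the same neuronal line, and doing well under your culture conditions is exactly what you need. Likewise, one formulation might peak earlier or perform better at another dose, but you are testing the dose and time you will use.

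Could brightness be misleading? Lipids or dying cells can add some fluorescence that untreated wells lack, but this is unlikely to rival GFP strong enough to outline a neuron, and unhealthy cultures are excluded anyway. A few brilliant cells could disguise poor coverage, except that you measure both the median and the positive fraction. Bright cell bodies do not guarantee visible fine processes, but every formulation produces the same freely diffusing protein, so more of it should generally mean clearer outlines, and you are already examining neurites.

Finally, a winner might owe its place to a lucky particle preparation or an unusually receptive batch of neurons. Triplicate wells would not reveal that, but your repeat with fresh particles and a second differentiation addresses it. If two healthy formulations swap places narrowly, either is likely to serve you well.

I am confident that this is a sound way to choose, because the screen rehearses the job the winner will do. Go ahead as planned, and buy the brightest formulation that leaves your neurons healthy.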